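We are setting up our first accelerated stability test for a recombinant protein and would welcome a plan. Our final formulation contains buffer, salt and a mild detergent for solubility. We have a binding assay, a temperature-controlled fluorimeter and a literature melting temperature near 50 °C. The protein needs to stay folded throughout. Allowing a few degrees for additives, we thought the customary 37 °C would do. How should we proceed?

A melting temperature describes a protein in one particular buffer, and even mild detergent can move it much further than you have allowed. Wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold melts around 49 °C without detergent but around 37 °C with 0.75% CHAPS. Your customary setting would leave it half unfolded, and it belongs near 25 °C. That attribution to CHAPS is tentative, and other proteins shift up or down, so test yours.

1. Heat your final formulation and a detergent-free control from 20 to 95 °C while collecting tryptophan emission spectra.

2. Graph barycentric mean wavelength against temperature. Mark where the first transition leaves the baseline and where it is steepest, which is the melting temperature.

3. Choose a hold 10–12 °C beneath the formulation's melting temperature and below that first departure. This choice matters most.

4. Assay binding on days 0, 1, 3 and 7 against a −70 °C reference. Early losses suggest too much heat.

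Neither retained binding nor a lack of aggregates can replace the curve, since unfolded protein may stay soluble and refold on cooling.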